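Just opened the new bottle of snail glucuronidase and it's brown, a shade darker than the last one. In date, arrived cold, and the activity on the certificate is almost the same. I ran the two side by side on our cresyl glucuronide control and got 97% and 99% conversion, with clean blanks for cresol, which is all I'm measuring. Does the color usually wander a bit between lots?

Yes, the color commonly varies between lots. Snail glucuronidase is a fairly crude preparation of digestive juice, so it carries pigments and other material that differ from one harvest to the next. Anything from amber to dark brown is normal, and the shade isn't a guide to activity.

Your side-by-side comparison is the right test for a new lot, and this one passed. Conversions of 97% and 99% are effectively the same, and the clean blanks show that it isn't contributing cresol. Go ahead and use it at the same amount and under the same incubation conditions.

Record the lot number, changeover date and comparison results, and keep your usual control and enzyme blank in each batch. Store it as the label says, which for the liquid usually means refrigerated rather than frozen. When this bottle runs low, save a little so you can check the next lot the same way.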